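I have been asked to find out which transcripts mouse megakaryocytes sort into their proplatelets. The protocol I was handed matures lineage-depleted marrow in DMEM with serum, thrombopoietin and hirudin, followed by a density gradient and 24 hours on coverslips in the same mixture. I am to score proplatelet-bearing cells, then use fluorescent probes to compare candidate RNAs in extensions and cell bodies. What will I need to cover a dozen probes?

Above all, I should try dropping serum once the matured cells come off the gradient. At least some mouse marrow cultures then yield more proplatelet-bearing cells by 24 hours, even with hirudin omitted, so the inherited protocol could leave my coverslips sparse. Since labs disagree, I'll run both media on three separate preparations with matched density and thrombopoietin. I'll count live cells too, as losing round ones flatters the percentage. If number and percentage both improve and viability holds, every probe gets serum-free coverslips. If not, I'll follow the protocol I was given.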